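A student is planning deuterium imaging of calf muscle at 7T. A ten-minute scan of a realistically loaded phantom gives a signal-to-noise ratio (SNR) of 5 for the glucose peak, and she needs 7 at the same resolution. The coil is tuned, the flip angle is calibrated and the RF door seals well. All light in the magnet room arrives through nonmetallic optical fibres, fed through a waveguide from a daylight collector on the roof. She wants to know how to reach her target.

**Question 1. Most people would simply average for longer. How long would she need?**

With stable, random noise, SNR grows with the square root of acquisition time. The required time is therefore the present time multiplied by (target SNR / present SNR)². Here that is 10 × (7/5)² = 19.6 minutes, or about 20 minutes.

**Question 2. Does the room lighting give her any reason to delay that decision?**

It does not. Lighting matters when a magnet room has electric lamps whose drivers or power supplies may stay energised after the wall switch is turned off. These can add noise at the deuterium frequency, about 46 MHz at 7T. Comparing lights on with lights off misses interference present in both, so such a room needs a reference recorded with the lighting circuit isolated at its breaker.

Her room, however, is lit by daylight carried through nonmetallic fibres. There are no lighting drivers, no lighting power supplies and no circuit to isolate. Longer averaging is the right way to proceed.

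**Question 3. What should she do, and how can she confirm that it works?**

She should first load the coil with the same phantom in the same position and close the RF door. She should keep the voxel size, repetition time, flip angle, gain and bandwidth unchanged, and take her usual noise prescan. She can then double the number of averages, which gives a 20-minute acquisition.

Next, she should process the data exactly as before and divide the glucose peak height by the noise standard deviation in a signal-free part of the spectrum. The expected SNR is 5 × √2, or about 7.1. If the phantom reaches roughly that value, she can adopt the longer protocol, checking that participants can lie still for that long and that their muscle signal is comparable to the phantom's.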